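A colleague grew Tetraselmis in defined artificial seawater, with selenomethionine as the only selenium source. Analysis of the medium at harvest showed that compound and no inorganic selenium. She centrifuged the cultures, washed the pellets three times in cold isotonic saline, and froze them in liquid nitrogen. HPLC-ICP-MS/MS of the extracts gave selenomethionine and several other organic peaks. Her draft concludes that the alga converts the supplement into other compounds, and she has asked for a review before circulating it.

The preparation supports her conclusion, and she can keep it.

Saline washing deserves scrutiny when marine algae have been grown with selenite. Some of that anion can remain bound to the cell surface, enter the extract and be counted as intracellular, which makes the organic share look too small. For those cultures, I would ask for 25 mM phosphate in each of three centrifugal washes.

Her cells, however, received only selenomethionine, and the medium still showed no inorganic selenium at harvest. There was no pool of external selenite to coat them, so she has no reason to repeat the harvest with phosphate. Her three washes did the ordinary job of diluting trapped medium. The additional peaks were also absent from that medium, so carryover does not explain them.

She should finish the analysis as planned, quantifying peaks against standards and normalizing to cell counts. The customary selenomethionine standard taken through the extraction will flag any oxidation products formed during handling. Assignments based on retention time alone should be labeled provisional.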